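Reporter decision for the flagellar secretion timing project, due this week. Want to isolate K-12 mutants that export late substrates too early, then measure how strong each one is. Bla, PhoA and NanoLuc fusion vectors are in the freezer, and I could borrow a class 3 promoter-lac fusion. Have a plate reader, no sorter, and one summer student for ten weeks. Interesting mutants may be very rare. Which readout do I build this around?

Build it around Bla, because rare mutants need a selection. Fuse signal-less Bla to a late substrate such as FlgM in a rod mutant, where premature export delivers it to the periplasm. Use a promoter independent of class 3 control, and check that the parent K-12 is motile. Delete flk, which blocks premature export in Salmonella.

- Spend two weeks finding the ampicillin dose that kills the starting strain, with FlgE-Bla as a positive control.
- Select from 10 to 20 independent cultures to avoid siblings, then retest with fresh reporter.
- Discard hits still resistant after deleting fliP, since secY (prl) mutants export even fresh reporter through Sec.
- If flhB hits dominate, add a second copy. Survivors may then be largely secY mutants or partly defective pores (fliP, fliQ, fliR), which probably slow FliK enough to trigger switching.
- Rank by MIC, then measure NanoLuc secretion as supernatant over total in a rod-positive, hook-defective background, with a lysis control.

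Borrow the lac fusion as a secondary check, since flgM loss also activates it. PhoA screening is only preferable if hits prove common.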